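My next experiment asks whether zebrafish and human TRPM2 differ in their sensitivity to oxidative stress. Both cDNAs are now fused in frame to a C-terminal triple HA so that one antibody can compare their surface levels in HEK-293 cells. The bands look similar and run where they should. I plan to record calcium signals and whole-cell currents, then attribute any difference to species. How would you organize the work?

Put a stop codon directly after the first HA repeat in both plasmids before collecting functional data. Sequence them to confirm that the remaining repeats cannot be translated.

Your present human construct will give almost no H2O2 response and much diminished ADP-ribose currents despite its surface band. You could therefore mistake tag damage for a species difference. Keeping just one copy gives back most of the human channel's activity, though evidence for a complete rescue is thin.

Do not assume that a shared tag affects both species equally. In sea anemone TRPM2, triple HA actually creates a peroxide response, so the zebrafish channel needs its own check for gains and losses.

For each species, run single-HA and untagged channels beside mock-transfected cells. Image Fura-2 during H2O2 exposure, then measure peak current divided by capacitance at 0.2 and 0.6 mM ADP-ribose with equal pipette calcium. Repeat the biotinylation, optimizing detection if the bands fade. Compare species using the tagged channels only once each resembles its untagged counterpart.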